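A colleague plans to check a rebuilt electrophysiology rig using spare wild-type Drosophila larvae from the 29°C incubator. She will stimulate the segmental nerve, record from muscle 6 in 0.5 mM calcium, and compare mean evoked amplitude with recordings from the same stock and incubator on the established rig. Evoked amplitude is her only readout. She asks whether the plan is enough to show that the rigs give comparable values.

The plan is sound. Warm rearing deserves attention when larvae carry a muscle Gal4 driver or have impaired glutamate receptors. Driver-only larvae have smaller minis and higher quantal content than wild type, and the gap is larger at 30°C than at 25°C. Compensation for a Gal4-driven dominant-negative receptor is also only partial at 29°C and is lost at 30°C. Experiments of those kinds need a driver baseline, and their warm-reared failures need a cooler retest.

Her larvae, however, are plain wild type. They carry no driver and no receptor impairment, and wild-type EPSPs stay normal after rearing at this temperature. She is also drawing no conclusion about quantal content or compensation, and both rigs receive the same animals from the same conditions.

She should use the same saline and recording criteria on each rig, then compare the mean EPSPs and their spread as intended. A driver group or a second batch at 25°C would add nothing to this question, so she can go ahead with the larvae she has.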